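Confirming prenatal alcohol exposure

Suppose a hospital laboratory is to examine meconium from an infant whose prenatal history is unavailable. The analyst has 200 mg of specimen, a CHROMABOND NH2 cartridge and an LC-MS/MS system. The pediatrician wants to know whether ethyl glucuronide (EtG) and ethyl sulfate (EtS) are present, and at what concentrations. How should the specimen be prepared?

A clean extract depends on releasing the markers separately. Ammonia in methanol recovers both from pure solutions, yet with meconium it also delivers large interferences. The analyst therefore keeps the hexane steps for lipids and begins marker elution with ammonia in acetonitrile. Experience at the bench is that this frees EtS while the sorbent holds EtG and impurities. The impurities are next discarded in 1% formic acid in methanol, and raising the acid to 3% frees EtG. Since matrix effects may still exceed 20%, concentrations should be read against calibrators prepared in blank meconium.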